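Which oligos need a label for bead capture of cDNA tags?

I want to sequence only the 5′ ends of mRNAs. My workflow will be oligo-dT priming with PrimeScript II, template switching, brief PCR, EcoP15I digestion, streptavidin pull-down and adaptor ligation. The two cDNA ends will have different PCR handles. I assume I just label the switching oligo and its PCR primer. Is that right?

Label the oligo-dT primer too, and use 5′ biotin-TEG on all of them. It sounds backwards when you only want 5′ ends, but hands-on experience says that leaving this primer bare gives byproducts with its sequence in them, and that biotin-TEG holds them down. Nobody has shown why. Keep the labelled version in both the reverse transcription and your brief PCR. Your pull-down can then bring along poly(A)-end pieces, so make the 5′ selection in the final PCR, with one primer on the ligated adaptor and the other on the switching oligo's handle.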